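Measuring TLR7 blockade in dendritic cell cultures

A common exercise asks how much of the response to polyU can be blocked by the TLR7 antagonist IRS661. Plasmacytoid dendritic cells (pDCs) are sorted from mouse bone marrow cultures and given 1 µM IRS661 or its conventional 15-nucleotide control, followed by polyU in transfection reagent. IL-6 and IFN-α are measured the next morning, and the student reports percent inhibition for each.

Replace the 15-mer with an equimolar scramble of IRS661, matched in length, base composition and phosphorothioate backbone. The conventional control can itself induce both cytokines and raise polyU-driven IL-6, exaggerating inhibition, while agonist-driven IFN-α looks normal. The evidence comes from one laboratory, and scrambles also need checking. Run vehicle, scramble and antagonist with medium, with transfection reagent alone and with complexed polyU, measuring both cytokines throughout. Accept the scramble only if it stays at baseline without polyU and matches vehicle with it. Replace it if it stimulates, and lower both oligo doses if it inhibits.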